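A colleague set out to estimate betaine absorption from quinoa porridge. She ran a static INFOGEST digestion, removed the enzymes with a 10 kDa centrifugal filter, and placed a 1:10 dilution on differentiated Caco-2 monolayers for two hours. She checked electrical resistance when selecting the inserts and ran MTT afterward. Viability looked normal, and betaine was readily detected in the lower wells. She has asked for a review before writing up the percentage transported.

The percentage should wait, because nothing shows that the barrier survived exposure. A 10 kDa filtrate lacks intact enzymes but can still cause a steep fall in transepithelial electrical resistance (TEER) at this dilution. MTT reports metabolism and often misses the damage, and her resistance reading came before dosing. Some of the betaine may simply have leaked through.

The most important correction is to repeat the work with a 3 kDa membrane, which generally leaves the barrier intact at 1:10. Relying on centrifugation or snap-freezing alone would demand about four times more dilution, and adding acid brings no further benefit.

She should digest porridge and water in parallel and handle them identically. Once the intestinal phase ends, both need 10 minutes at 4,500 × g, followed by 60 minutes at 4,000 × g to drive the supernatants through 3 kDa units, all at 4°C. Assaying betaine before and after ultrafiltration will reveal losses. The filtrates then go through 0.22 µm filters and into storage at −80°C.

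Next comes a two-hour pilot on washed monolayers, at 1:10 in serum-free, phenol red-free DMEM. If the medium interferes with her assay, any simpler buffer needs its own barrier check. She should record TEER just before and just after exposure, with medium-only inserts to account for washing, and calculate:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Transport is worth interpreting only when normalized TEER and viability are both at least 80% of control. Failure with water points to leftover digestive components, while failure confined to porridge points to quinoa compounds. Both call for more dilution. A longer exposure needs a fresh pilot, as does 1:5, which only certain foods allow.

These conditions rest on few foods, and other laboratories have had mixed success, so she should verify them on her own monolayers.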